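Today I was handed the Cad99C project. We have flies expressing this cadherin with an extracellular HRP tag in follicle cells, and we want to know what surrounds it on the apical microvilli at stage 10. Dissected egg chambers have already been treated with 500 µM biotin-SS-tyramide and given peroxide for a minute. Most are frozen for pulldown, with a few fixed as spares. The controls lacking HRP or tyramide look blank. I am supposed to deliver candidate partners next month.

A quick pulldown could present basement membrane proteins as neighbours of Cad99C, although they lie across the cell from it. At this dose the basal matrix can far outshine the apical surface. The likely cause is that radicals use up local targets and drift to tyrosine-rich matrix. Blank controls cannot exclude this, as it requires both HRP and tyramide.

I will start by staining the spares for bait and biotin, taking full-depth profiles and measuring the gap between peaks. An apical bait suits this check, whereas a basal one would conceal the problem. Faint apical biotin must not tempt me to add reagent or detergent before looking basally.

The step that matters most is dilution. Fresh egg chambers will get 500, 50, 40, 20 or 10 µM tyramide for 30 minutes, then 1 mM peroxide for one minute. I expect to need around 10–20 µM, so stopping at 50 would be premature. My fallback is a 15-second reaction.

I will score individual cells using R = (apical intensity − background) / (basement membrane intensity − background). The winning condition must combine high R with aligned peaks and dependable signal.

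To establish whether any basal label is on matrix, I will give labelled, fixed chambers 30 minutes in 0.05% collagenase. The outer rim should go, after which I can turn up the laser to seek weak apical staining.

If we switch to whole ovaries for bulk collection, I must redo the series, including 40–80 µM. A Golgi or vesicle bait would need its own series too, reaching down to about 5 µM biotin-phenol.

The imaging evidence behind these doses is modest, and it has not been shown by mass spectrometry that they yield a more specific protein list. I will therefore image the exact preparation we intend to submit. Until then, the frozen material stays in the freezer.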